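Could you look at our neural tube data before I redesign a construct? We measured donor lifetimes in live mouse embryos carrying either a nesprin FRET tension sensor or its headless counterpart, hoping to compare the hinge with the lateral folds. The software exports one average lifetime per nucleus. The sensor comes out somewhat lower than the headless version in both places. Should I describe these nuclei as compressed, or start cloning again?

Test the full-length sensor with a Rho-kinase inhibitor against vehicle, and with stretch. Shortening on relaxation supports force dependence. Headless controls usually read shorter than sensors, but sparse evidence shows that nuclear envelope controls can read longer, so your ordering proves neither compression nor failure.

Refit too, because those averages probably include autofluorescence. Estimate the fast lifetime field-wide, fix it for each nucleus, and keep only the slow one. Recompare means, checking that donor-only reads longest and that the control localises correctly and stays constant between regions. Then compare hinge with folds within the sensor.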